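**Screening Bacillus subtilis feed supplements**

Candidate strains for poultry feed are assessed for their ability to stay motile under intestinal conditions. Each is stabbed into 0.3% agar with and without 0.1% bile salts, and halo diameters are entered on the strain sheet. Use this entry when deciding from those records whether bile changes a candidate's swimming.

1. Record wider halos only as increased spreading, because even 0.1% bile salts can soften this agar.
2. Compare timed bead sinking in both uninoculated gels at assay temperature, because evidence for softening is limited.
3. Grow cells with and without bile, wash gently, stab bile-free plates immediately and read early. This equalises the gel but may miss responses that fade after washing.
4. Rely chiefly on speed and motile fraction filmed in broth with and without bile, because this maintains exposure without agar.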